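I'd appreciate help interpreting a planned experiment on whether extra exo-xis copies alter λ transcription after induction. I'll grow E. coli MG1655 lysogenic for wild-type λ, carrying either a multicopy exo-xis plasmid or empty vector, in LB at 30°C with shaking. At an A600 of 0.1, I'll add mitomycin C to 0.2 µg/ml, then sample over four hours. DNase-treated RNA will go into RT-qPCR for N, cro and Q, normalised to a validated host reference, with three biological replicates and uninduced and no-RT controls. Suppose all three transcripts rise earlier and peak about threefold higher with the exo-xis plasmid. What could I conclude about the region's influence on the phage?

Your signal starts with phage templates in whichever cells have been induced. N, cro and Q lie outside exo-xis, so a plasmid limited to that region cannot supply their transcripts, and your no-RT controls cover surviving phage DNA. The uninduced cultures will show whether the plasmid disturbs repression by itself.

The number of active templates can change, though. Mitomycin C induces cells asynchronously, and λ then replicates to tens of copies or more, which a host reference does not correct for. More cells inducing early, or earlier replication, could readily give a threefold rise without any promoter firing faster. Both would still be real effects of the region on the phage, so this limits the mechanism you can claim while leaving the comparison intact. Slower RNA decay could contribute too.

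Further along, cells that lyse drop out of the pellet and take their RNA with them. Late samples therefore increasingly represent survivors, and a falling signal should not be read as repression. Lysis can affect peak height, but it would hardly create an earlier rise before either culture has begun to lyse.

You could conclude that extra exo-xis copies make λ lytic transcripts accumulate earlier and to a higher peak after mitomycin C, consistent with faster or more efficient entry into lytic development. That would not establish direct promoter activation, a larger burst or the region's role at its normal dosage. Measuring phage DNA, A600 and titres over the same time course would help locate the effect.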